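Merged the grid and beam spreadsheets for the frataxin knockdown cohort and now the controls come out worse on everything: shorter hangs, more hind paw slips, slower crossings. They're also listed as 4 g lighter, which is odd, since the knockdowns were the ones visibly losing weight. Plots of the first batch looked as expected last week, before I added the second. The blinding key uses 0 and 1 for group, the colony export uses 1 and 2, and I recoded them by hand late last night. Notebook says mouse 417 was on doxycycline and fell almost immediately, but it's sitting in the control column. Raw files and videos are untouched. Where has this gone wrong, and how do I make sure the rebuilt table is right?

The group labels almost certainly got swapped in the hand recode. Performance and weight have reversed together, and 417 is in the wrong column. The trap is that 1 exists in both schemes and may mean opposite things. Sequential replacements can also catch you, since changing 0 to 1 and then 1 to 2 merges the groups.

To locate the error, compare batch one's current labels with last week's version, then plot weight by group for each batch. If only batch two is reversed, the fault came in with it, and if both are, the whole recode is backwards. If labels are wrong haphazardly, or 417's measurements don't match its raw file, suspect a sorted column or rows pasted out of order.

Don't just flip the labels back. Set that table aside and build one master list of mouse ID, batch, genotype and treatment, using words instead of numbers. Confirm each file's codes against the dosing and genotyping records, particularly if some controls also received doxycycline. Then join the raw files to it by ID, ideally in a script.

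Before plotting, check for duplicate or unmatched IDs and confirm group sizes per batch. Batch one should reproduce last week's plots exactly, and 417 should show doxycycline and its short hang. Have a colleague check every assignment against the records, so that the labels never depend on which result looks right.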